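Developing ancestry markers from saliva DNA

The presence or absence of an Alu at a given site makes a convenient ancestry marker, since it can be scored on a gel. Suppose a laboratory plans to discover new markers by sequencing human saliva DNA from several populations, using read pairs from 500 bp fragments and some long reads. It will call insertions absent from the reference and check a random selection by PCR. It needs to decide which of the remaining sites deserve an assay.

A successful random check describes the catalog as a whole and can conceal a small group of bad sites. In human data, candidates near 7SL RNA annotations are often false. Support for this comes from PCR of gene-interrupting candidates, unaccompanied by a matched comparison. Although Alu evolved from 7SL, RepeatMasker assigns 7SL to the separate srpRNA class, and so masking Alus alone leaves these sites in place.

A second artifact affects read pairs, which imitate insertion support on the flanks of reference Alus. It is recognized from the appearance of alignments rather than from error counts, and it may arise from the tails of the fragment length distribution. Long split reads cross the junction and do not rely on that distribution.

The laboratory should therefore mask 500 bp, one fragment length, around reference Alus for pairs, and demand two fragments at each breakpoint across the pooled samples. Long split reads need one fragment across either breakpoint and no Alu mask. After merging calls within 100 bp at the split-read position, it should exclude everything within 200 bp of 7SL and design its assays from the remainder.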